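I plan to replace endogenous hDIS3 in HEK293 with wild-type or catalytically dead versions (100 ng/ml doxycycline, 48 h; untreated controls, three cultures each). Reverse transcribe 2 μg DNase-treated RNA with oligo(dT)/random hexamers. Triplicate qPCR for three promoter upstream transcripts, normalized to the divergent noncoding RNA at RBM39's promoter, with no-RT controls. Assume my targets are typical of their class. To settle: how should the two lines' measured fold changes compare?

The normalizer is the problem. A divergent noncoding RNA from the RBM39 promoter is itself a promoter upstream transcript, degraded by the nuclear exosome through hDIS3. It should accumulate along with the three targets when the dead enzyme replaces the endogenous one.

Each measured fold change is the target's true change divided by the reference's change. In the wild-type line, degradation continues, neither changes much, and the result is about 1. In the dead line, both rise. If, for illustration, a target rises tenfold and the reference rises tenfold, the result is again 1. Individual targets could land somewhat above or below that, but this would only reflect their sensitivity relative to the RBM39 transcript.

The two lines should therefore show similar measured fold changes, both near 1, despite substantial real accumulation in the mutant. Replicates and no-RT controls cannot correct this cancellation. The clue would be in the raw Cq values: with 2 μg of RNA in every reverse transcription, both targets and reference should appear earlier in induced mutant samples, by roughly 3.3 cycles for a tenfold rise.

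Would a conventional reference such as GAPDH mRNA also shift when a major ribonuclease is disabled? It is an abundant, stable, mainly cytoplasmic message whose turnover depends little on nuclear hDIS3. Slower growth might move it modestly over 48 hours, but it would have to rise severalfold to mask the expected effect, which is unlikely.

I will normalize to GAPDH and a second stable mRNA, confirm that their Cq values hold steady at equal input, and treat the RBM39 transcript as a fourth target. The same cDNA should then show a severalfold or greater rise in the dead line and little change in wild-type.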